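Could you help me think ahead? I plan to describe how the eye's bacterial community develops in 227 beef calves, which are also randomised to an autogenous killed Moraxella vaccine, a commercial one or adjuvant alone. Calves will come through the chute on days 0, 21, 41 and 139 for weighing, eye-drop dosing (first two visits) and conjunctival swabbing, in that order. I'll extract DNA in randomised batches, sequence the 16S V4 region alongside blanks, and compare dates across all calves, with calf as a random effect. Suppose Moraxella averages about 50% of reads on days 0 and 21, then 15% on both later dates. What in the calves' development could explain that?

I'll trace where a Moraxella read could come from. It could be a resident bacterium, but assuming the drops are the trial vaccines, two-thirds of the calves also receive killed Moraxella just before swabbing. Killing generally leaves amplifiable DNA, so those cells would be collected, extracted and counted like residents. Blanks never encounter the drops and would look clean.

Could enough remain? Tears clear much of a drop, but only moments pass in the chute, and a concentrated bacterin could easily swamp the sparse conjunctival community. With a true share of 15%, vaccinated calves would need roughly 68% Moraxella reads to produce your 50% average. That is quite plausible, and the high values fall exactly on the dosing days.

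Maturing immunity or bacterial succession could lower Moraxella, but I would attribute this pattern chiefly to vaccine DNA. I would swab before dosing, with clean gloves, and sequence both vaccines and the adjuvant. For samples already collected, I would split day 0 by arm, since an excess in vaccinated calves that early cannot reflect development or immunity. I expect the adjuvant-only calves to stay near 15%, and would consider a developmental explanation only if they also show the fall.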